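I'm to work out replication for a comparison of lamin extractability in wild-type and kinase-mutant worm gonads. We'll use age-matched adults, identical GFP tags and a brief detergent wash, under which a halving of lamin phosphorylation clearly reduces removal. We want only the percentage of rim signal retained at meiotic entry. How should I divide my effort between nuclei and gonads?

Age differences could muddy the comparison, but the animals are matched. What gives me pause is judging a possibly partial defect by one downstream outcome, since no amount of replication helps if that outcome has already topped out. In smooth muscle, inhibiting a kinase pathway can cut phosphorylation yet spare its maximal effect on calcium, probably because a little kinase suffices. Standard extraction similarly misses two-site lamin mutants, whose defect shows in unextracted rim-to-interior ratios.

But such concealment needs a plateau, and our wash responds to halved phosphorylation, so a large partial loss would register.

I'll go ahead with extraction alone. Each gonad will supply one value, its meiotic rim intensity as a percentage of mitotic. I'll favour more gonads over more nuclei, and set their number from pilot variance.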